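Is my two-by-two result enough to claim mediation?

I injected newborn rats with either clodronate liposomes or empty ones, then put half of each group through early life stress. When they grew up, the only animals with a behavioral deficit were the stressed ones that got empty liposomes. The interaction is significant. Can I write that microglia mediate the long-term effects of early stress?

Best answer: Not yet. Empty liposomes can themselves change newborn microglia, so your impaired rats may have had two challenges. Clodronate would remove the cells answering both, possibly preventing a deficit that stress alone never causes.

That explanation is still a hypothesis. Test it by running saline and uninjected rats, stressed and unstressed, alongside your liposome groups. Compare the stressed-minus-unstressed differences using interaction contrasts with confidence intervals. You want similar deficits across all three controls and a smaller one with clodronate. Meanwhile, report that the deficit may require liposomes or the injection procedure.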